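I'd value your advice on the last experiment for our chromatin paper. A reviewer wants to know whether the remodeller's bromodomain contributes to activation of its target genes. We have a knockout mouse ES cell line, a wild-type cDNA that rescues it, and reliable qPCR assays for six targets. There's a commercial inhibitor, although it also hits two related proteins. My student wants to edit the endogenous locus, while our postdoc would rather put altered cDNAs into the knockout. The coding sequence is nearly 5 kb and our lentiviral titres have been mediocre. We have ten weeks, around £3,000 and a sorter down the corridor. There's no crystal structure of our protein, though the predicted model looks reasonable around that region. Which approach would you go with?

I'd go with your postdoc's rescue, using piggyBac, which carries 5 kb easily and avoids the virus. Validated knock-in clones would be tight in ten weeks.

1. In weeks 1 to 3, make wild type, a bromodomain deletion and a pocket mutant, changing the conserved acetyl-lysine-binding asparagine to alanine. Use your model and an alignment to choose the residue and boundaries, cutting at the edges of the fold and keeping the flanking linkers, which may have their own functions. Include empty vector and, ideally, an ATPase-dead control. Use a CAG promoter, since CMV silences in ES cells, with a linked GFP, and sequence the whole plasmids.
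2. In weeks 4 to 6, co-transfect with transposase at about 3:1 transposon to helper, making three independent pools each. Sort for matched, low GFP after ten days.
3. In weeks 7 to 8, confirm comparable nuclear protein by western, then assay your six targets. That leaves two weeks spare.

Run parental cells alongside and aim for endogenous levels, because overexpression can hide a partial defect. If both mutants fail to rescue, acetyl-lysine binding probably matters. If only the deletion fails, suspect folding or complex assembly. If the deletion rescues, the domain is dispensable for these targets under your conditions, even if the pocket mutant fails, since a mutated domain may hinder the rest of the protein.

This should fit your budget. The inhibitor is useful only as supporting evidence, with the knockout controlling for its other targets. I'd reserve editing for a reviewer who insists on the endogenous locus, or if you can't match expression.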